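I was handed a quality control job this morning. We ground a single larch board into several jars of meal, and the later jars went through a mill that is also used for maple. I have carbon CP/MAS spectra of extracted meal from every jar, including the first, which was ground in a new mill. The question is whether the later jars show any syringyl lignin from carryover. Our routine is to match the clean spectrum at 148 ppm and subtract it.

Would subtraction mislead me? It can when a softwood template represents hardwood guaiacyl lignin, because the mismatched 153 ppm shoulder probably erases syringyl signal and leaves syringyl/guaiacyl ratios about half size. That job would call for constrained peak fitting. Here, though, I am removing larch from larch, all from one board, so the shoulder matches.

I will follow the routine and look for leftover intensity at 153 ppm. Labs have had uneven results with subtraction, so I will count only a remainder larger than the difference between repeat runs of the clean jar.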